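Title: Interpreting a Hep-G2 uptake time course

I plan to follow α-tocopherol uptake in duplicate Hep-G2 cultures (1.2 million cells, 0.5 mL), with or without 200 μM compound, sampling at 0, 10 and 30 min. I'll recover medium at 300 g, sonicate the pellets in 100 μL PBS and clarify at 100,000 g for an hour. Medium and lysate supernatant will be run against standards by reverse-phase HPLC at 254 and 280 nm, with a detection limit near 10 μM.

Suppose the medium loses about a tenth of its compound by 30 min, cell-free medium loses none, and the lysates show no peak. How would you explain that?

The missing α-tocopherol is most likely in the 100,000 g pellet, which you did not analyse. The blank lysates are therefore no evidence against uptake.

Each culture starts with 100 nmol, so a tenth is 10 nmol. Recovered in 100 μL, that would be about 100 μM, ten times your detection limit. However, α-tocopherol is practically insoluble in water and sits in membranes. Sonication in PBS breaks those into vesicles without extracting it, and an hour at 100,000 g sediments them. Any held in lipid droplets would float and could also be missed. Only about 90% needs to be removed for the peak to disappear, which is quite likely for this molecule.

The stable cell-free medium argues against spontaneous breakdown or loss to plastic, and cellular metabolism is unlikely to consume so much in 30 minutes. A 10% fall in duplicates is a small difference, though, so direct recovery from the cells would be a better measure.

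Wash the cells, add an internal standard and an antioxidant such as BHT, and extract the whole pellet with ethanol and hexane. Dry the extract, redissolve it in methanol and run it, ideally reading near 292 nm. Recovering roughly 10 nmol more at 30 minutes than at time zero would close the balance. Call this cell-associated tocopherol, since it includes material bound to the surface as well as any internalised.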